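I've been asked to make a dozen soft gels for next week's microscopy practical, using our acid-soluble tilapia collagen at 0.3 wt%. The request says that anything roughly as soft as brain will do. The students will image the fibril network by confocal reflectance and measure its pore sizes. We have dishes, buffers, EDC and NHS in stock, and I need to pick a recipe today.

My first thought is to neutralize the cold collagen and warm it until it sets. Is there any reason not to? If I needed clear gels tuned across 150–1,500 Pa, I would skip neutralization and use 22–100 mM EDC at an NHS:EDC ratio of 0.1. But that suppresses fibrils, and fibrils are what these students will measure. Some cloudiness is fine, and nobody needs an exact modulus. I'll neutralize as usual, incubate at the supplier's recommended temperature, and check one dish under the microscope.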